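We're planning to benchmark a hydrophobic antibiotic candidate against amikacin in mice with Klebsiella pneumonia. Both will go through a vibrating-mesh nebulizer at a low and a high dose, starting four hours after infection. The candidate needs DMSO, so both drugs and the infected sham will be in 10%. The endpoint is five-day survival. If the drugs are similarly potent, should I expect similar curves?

Best answer: Your reference treatment is being moved into conditions chosen to suit its competitor. Holding conditions constant removes their influence only when they shift every group by the same amount. If they act differently on different drugs or doses, part of the gap between groups belongs to the combination. A drug-free control can look perfectly ordinary throughout, because it contains nothing for the conditions to interact with.

Amikacin dissolves in water and has no need of DMSO. Should the solvent weaken it, your candidate could match or beat a handicapped standard, and you would overrate it.

There is some reason to suspect this. For water-soluble silver complexes in mouse Pseudomonas pneumonia, nebulizing in 10% DMSO appears to wipe out much or all of the benefit at high dose, while low doses can move either way. Nobody knows why, or whether amikacin behaves similarly, so potency alone won't predict your curves.

Sharing the solvent doesn't cancel it, so measure its contribution. Make amikacin in sterile water your benchmark, use the minimum DMSO for the candidate, and run an infected sham for each vehicle concurrently. Keep amikacin in that DMSO vehicle as a bridge at both doses, or the high one if mice are scarce. At each dose, estimate its benefit over sham in DMSO minus that in water, with a confidence interval. Unless this excludes a meaningful difference, report the benchmark as a comparison of formulations.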